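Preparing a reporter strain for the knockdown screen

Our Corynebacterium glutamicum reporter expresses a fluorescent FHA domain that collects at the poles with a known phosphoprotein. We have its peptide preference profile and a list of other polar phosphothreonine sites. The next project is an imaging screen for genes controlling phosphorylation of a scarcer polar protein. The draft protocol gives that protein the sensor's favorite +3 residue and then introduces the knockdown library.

Most people would make the +3 edit and start screening. However, the old target may keep the sensor through outside contacts or a larger supply of accessible phosphothreonine, so hits could concern the wrong protein.

1. Substitute alanine for each candidate threonine and image, checking morphology in screening medium. This identifies the recruiter.
2. Verify phosphorylation of the edited protein, because the edit could disturb kinase recognition.
3. Model both whole phosphoproteins with the sensor. Compare interfaces and predicted aligned errors, since overall confidence may not separate them.
4. Mutate contacts unique to the old target on the substrate, the sensor, and both, because predictions need testing from each side. Check phosphorylation, sensor abundance and aggregates, which can all mislead.
5. Compare domains with different preferences. Convergence on one protein suggests that availability dominates.
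6. With the old site removed, try other domains or transfer the contact surface with the motif. Neither is proven, and removal alone may reveal nothing.
7. Introduce the library only when signal requires the kinase and the new threonine, so that hits concern the intended site.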